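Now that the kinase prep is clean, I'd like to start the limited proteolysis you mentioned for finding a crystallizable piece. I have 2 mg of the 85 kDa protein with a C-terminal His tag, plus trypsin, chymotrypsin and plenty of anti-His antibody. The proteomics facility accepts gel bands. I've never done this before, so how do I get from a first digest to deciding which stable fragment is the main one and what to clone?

Choose the fragment by Coomassie staining and get its boundaries by mass spectrometry. Use anti-His only for mapping, because tags are often clipped early and your main fragment may be invisible on the blot.

1. Scout both proteases. Dilute the kinase to 0.5 to 1 mg/mL in its usual buffer, near pH 7.5 and without protease inhibitors. Digest 10 µg portions at 1:10,000, 1:1,000, 1:100 and 1:10 protease to protein by weight for 30 minutes at room temperature. Include undigested and protease-only controls.

2. Stop with 2 mM PMSF, add hot sample buffer and boil immediately, since proteases readily attack protein unfolding in SDS. Run 5 µg per lane on a gradient gel.

3. At the best ratios, sample at 0, 5, 15, 30, 60 and 120 minutes. Look for a band that accumulates and persists, ideally at a similar size with both enzymes. A kinase domain is about 30 to 35 kDa. Divide intensity by molecular weight when comparing abundance.

4. Blot about 100 ng of each sample. A His-positive fragment retains the C terminus, so its size approximately locates its start. Even fragments that keep the whole tag may blot unequally, so rank them by the stain, and let mass spectrometry decide whether a faint or negative one has lost its C terminus.

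5. Submit the best bands alongside full-length protein for comparing peptide coverage. Tell the facility which protease you used, so they can use another to reveal your cut ends. Coverage gives only rough boundaries, so also request intact mass on an acid-quenched digest, or N-terminal sequencing from PVDF.

6. Digest about 300 µg, stop with PMSF and run size exclusion. You want a symmetrical, included peak. Pieces that elute together may be one domain nicked in a loop, so clone across both.

7. Clone four to six constructs, using the mapped ends and variants five to ten residues either side. Check an AlphaFold model to avoid cutting helices or the kinase core, then select for soluble yield and monodispersity.

If everything gets shredded, repeat on ice with a known inhibitor or magnesium and AMP-PNP. If nothing cuts, try 37 °C or subtilisin. All this should use under half your prep, so freeze the rest in aliquots.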